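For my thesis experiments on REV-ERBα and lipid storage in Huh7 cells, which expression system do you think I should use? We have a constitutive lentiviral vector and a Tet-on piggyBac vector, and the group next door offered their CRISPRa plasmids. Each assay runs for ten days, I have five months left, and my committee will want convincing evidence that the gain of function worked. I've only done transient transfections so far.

I'd use the Tet-on piggyBac. It needs only transfection, avoids prolonged REV-ERBα expression during selection, and gives your committee a matched uninduced control.

Cotransfect transposon and transposase at about 3:1, select pools using a kill curve, and allow four weeks including validation. Use tetracycline-free serum, titrate doxycycline from 10 to 1,000 ng/mL, and refresh it every 48 hours. Include doxycycline-treated empty-vector cells, since the drug can affect metabolism.

Tag the construct, and show tagged protein and reduced BMAL1 mRNA on days two and ten, harvesting at a consistent time after feeding. Total REV-ERBα will probably rise, but don't require it, since sustained expression could lower the endogenous protein enough to mask the gain.

Switch to lentivirus if you have no inducible pool by week six. CRISPRa suits more physiological expression, but guide screening costs time and REV-ERBα represses its own promoter.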